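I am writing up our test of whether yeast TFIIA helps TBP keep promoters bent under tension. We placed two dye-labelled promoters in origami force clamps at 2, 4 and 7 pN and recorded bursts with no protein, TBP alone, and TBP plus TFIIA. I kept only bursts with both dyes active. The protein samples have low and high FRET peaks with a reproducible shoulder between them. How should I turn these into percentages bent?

You need to know whether that shoulder exists without origami. Protein and carrier together can create reproducible background that passes your two-dye filter.

Run both labelled promoters as free duplexes in all three conditions, with identical buffer, concentrations and filtering. Locate the bent peak for each combination, since a real one may lie at middle FRET. Add clamps with severed springs to separate carrier from tension.

Should the shoulder occur on duplexes, or shift systematically with force or TFIIA, investigate dye effects, an intermediate or rapid exchange without constraining its area.

Should it occur only on origami with protein, throughout the series and at zero force, fit those samples with two main Gaussians and a third of constant area. Choose that area from your best-separated normalised histograms. Use one Gaussian for protein-free samples.

The percentage bent is 100 × A_bent/(A_bent + A_unbent). Including background would exaggerate bending most where it is scarce. Confirm that residuals are acceptable and that any TFIIA effect survives other plausible background areas, then report the component and controls.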